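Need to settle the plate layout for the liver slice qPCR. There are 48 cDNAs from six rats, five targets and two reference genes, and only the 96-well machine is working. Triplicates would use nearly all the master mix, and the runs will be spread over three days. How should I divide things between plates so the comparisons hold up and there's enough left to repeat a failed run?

Run duplicates, with one gene per plate and all 48 cDNAs together. That takes seven plates and 672 reactions instead of 1,008, saving a third of the mix. Any plate or day shift affects all samples for that gene and cancels in ΔΔCt, so the references needn't share a plate with the targets.

Those plates are full, so first run a separate plate with no-template and pooled no-RT controls for each gene, about 28 wells. You should still have enough mix for three full repeats. Do the controls and both references on day one, three targets on day two, and the last two plus repeats on day three.

If you need controls on every plate, as I would for a barely expressed target, split each gene across two plates of three rats each. Keep each rat's samples together and compare them with that rat's own control. This costs extra runs but little extra mix.

Use 10 µL reactions if your machine supports them. Dilute the cDNA once, enough for repeats too, and aliquot it into strips in plate order for multichannel loading. Keep one threshold per gene, and repeat duplicates more than about 0.5 cycles apart alongside that rat's control sample.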